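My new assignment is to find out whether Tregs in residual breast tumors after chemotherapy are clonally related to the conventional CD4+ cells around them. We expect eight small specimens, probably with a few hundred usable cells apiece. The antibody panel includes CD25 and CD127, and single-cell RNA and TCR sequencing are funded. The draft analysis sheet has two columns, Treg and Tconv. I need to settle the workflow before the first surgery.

These data arise when a T cell divides and its descendants keep the receptor while their surface proteins change with their state. The sorter bins them by those proteins, and a clone counts as shared whenever its members land in different bins. My choice of bins therefore determines the overlap.

The critical cells are CD25+CD127+. Blood conventions would put them under Tconv, but in breast tumors they can resemble activated Tregs and participate in much of the sharing with Tregs. Two columns could manufacture lineage overlap, while excluding these cells would hide a possible intermediate.

1. I will index-sort all CD4+ T cells, since material is scarce, and measure sort impurity.
2. I will define three populations: CD25-negative with any CD127 level, CD25+CD127-low, and CD25+CD127+.
3. I will compare the double-positives with both others within each tumor. I expect FOXP3, IL2RA, CTLA4, TIGIT and ENTPD1, together with CCR8, LAYN, MAGEH1 and IL1R2 and the activation genes TNFRSF4, TNFRSF9 and TNFRSF18. IL7R should be detectable but below Tconv levels. High CD40LG, TCF7 and ANXA1 without the Treg program would change my mind.
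4. I will mark CD25+CD127-low cells as uncertain if they have little FOXP3 and abundant CXCL13, PDCD1 and IFNG.
5. For every patient and pair of populations, I will compute Morisita–Horn similarity as 2Σ(xᵢyᵢ)/(Σxᵢ² + Σyᵢ²), where xᵢ and yᵢ are clone i's proportions in each.
6. I will list clones present in all three and total the within-Treg frequencies of clones shared with each other population.
7. I will weigh sharing against impurity, because 1–3% contamination can make a dominant clone appear faintly elsewhere.
8. I will pool populations only to test sensitivity.

The expectation comes from a handful of tumors, so step 3 is essential. Even if it holds, I cannot claim suppression, stable Treg identity or a direction of conversion.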